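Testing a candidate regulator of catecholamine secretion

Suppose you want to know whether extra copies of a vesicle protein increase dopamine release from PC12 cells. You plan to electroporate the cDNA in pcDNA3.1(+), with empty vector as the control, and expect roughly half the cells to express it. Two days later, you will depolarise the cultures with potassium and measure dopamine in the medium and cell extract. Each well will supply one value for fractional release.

That value includes every untransfected cell, so a direct comparison may miss an active protein. In electroporated RBL-2H3 cells, one day of G418 takes the expressing fraction from about half to about nine in ten and can expose an otherwise faint secretory effect. For PC12 cells, this benefit needs checking.

Confirm that both plasmids carry mammalian neomycin resistance, and divide each transfection in two. Give one portion G418 from 24 to 48 hours, starting with the RBL-2H3 dose of 0.6 mg/ml. Then count survivors, measure the construct-positive fraction and assay equal viable numbers in replicate, comparing each construct group with its identically treated control.

Why does selection strengthen the effect in RBL-2H3 cells? Loss of untransfected cells is the likely reason, although survivors may also express more protein each. The split experiment cannot separate these explanations. The procedure is the same under either, but you should not scale effect sizes by purity alone.

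If enrichment is poor, adjust the dose or improve delivery before accepting a negative. Omit G418 if the effect is clear without it, and adopt it if the effect is clear only after selection.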